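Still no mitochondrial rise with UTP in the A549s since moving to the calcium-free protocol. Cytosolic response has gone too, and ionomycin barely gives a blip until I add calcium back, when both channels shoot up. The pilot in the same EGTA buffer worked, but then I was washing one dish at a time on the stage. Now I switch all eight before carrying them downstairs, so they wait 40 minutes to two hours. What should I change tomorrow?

Go back to switching one dish at a time on the stage. The long wait in EGTA has almost certainly drained the ER, leaving nothing for UTP to release. The tiny ionomycin blip fits empty stores, and the jump on calcium readdition shows that both indicators work.

Carry all eight dishes down in HEPES-buffered saline containing 1 to 2 mM calcium and glucose. Find your field and record a baseline in that, wash two or three times with warm EGTA buffer, and add your usual UTP after a fixed 60 to 120 seconds. Use a timer, because differences in that interval become differences in store content. Dishes can also wait in the incubator and travel in two batches if the later ones start to weaken.

Use the first dish to check UTP in normal calcium (100 µM is a good maximal dose), then try the brief EGTA protocol on the second. If both respond, carry on. If only the first does, shorten the wash to 30 seconds, or use 0.1 mM EGTA or nominally calcium-free buffer. If neither does, try a fresh UTP aliquot, and test the stores with ionomycin immediately after calcium removal, which should give a substantial cytosolic transient.

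Leave the batch-switched recordings out of your UTP analysis, since those cells were already depleted before stimulation.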